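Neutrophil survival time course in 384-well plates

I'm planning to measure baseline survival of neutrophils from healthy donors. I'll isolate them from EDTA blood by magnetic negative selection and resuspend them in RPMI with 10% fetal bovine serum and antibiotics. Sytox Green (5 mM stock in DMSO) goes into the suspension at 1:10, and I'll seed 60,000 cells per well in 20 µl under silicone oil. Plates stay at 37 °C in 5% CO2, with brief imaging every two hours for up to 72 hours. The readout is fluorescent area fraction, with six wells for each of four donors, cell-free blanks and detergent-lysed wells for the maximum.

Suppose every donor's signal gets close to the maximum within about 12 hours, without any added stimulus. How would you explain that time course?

A 1:10 dilution of that stock gives 10% DMSO and 500 µM Sytox Green, at least a hundred times the usual dye concentration. Continuous exposure to that much DMSO at 37 °C damages membranes, and the excess dye may add toxicity and enter cells that would normally exclude it. Resting neutrophils become apoptotic over roughly a day and lose membrane integrity later, so near-maximal staining by 12 hours in every donor most likely reflects the staining mixture. Neither the blanks nor the lysed wells would expose this. Repeat with about 0.1–0.5 µM dye and no more than 0.1% DMSO, checking against wells stained only at the endpoint.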